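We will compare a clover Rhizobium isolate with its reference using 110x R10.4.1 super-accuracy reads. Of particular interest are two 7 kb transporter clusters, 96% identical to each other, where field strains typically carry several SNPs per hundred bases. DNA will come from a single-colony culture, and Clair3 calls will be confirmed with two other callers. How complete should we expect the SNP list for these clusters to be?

**Review.** These targets are nearly as far from their references as they are from each other. Assignment by closest match becomes unreliable at that point, and every method downstream inherits the same misassignments, so agreement among methods says little.

Here the aligner may stack reads from one cluster on the other. A real SNP then appears in only part of the pileup, and Clair3, like most callers, can pass over it. Expect a list that is excellent elsewhere but possibly short in these clusters, making them seem more conserved than they are. How short cannot be predicted.

The proposal should state that missing calls in a variant-dense repeat do not establish identity, even with normal depth and correct calls nearby. Add an inspection of allele fractions across both clusters, and make Medaka one of the confirming callers, although its record on this problem is slender. Derive each cluster's sequence from reads extending into unique DNA, ideally on both sides, which should remove any mixtures. Wherever that support is lacking, report "no variants called; sequence unresolved in a variant-dense repeat."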